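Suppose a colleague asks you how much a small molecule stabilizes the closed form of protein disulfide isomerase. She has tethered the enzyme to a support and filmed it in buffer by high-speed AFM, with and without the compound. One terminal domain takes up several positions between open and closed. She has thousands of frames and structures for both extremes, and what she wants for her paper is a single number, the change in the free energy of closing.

Label her frames with a network trained on simulations in which the molecule moves between scan lines, and only then count. Her number comes from ΔG = −RT ln(Nclosed/Nopen), subtracted between conditions and assuming equilibrium sampling, so wrong labels go straight into it. A tethered enzyme fidgets as the tip passes, leaving a torn-looking outline. Static templates chase that outline and can invent conformational diversity, even when you know the tip and constrain tilt.

Begin with molecular dynamics launched along the closing path. Group thousands of snapshots into states, aiming for RMSD under 2 Å within groups and over 3 Å between them. Render clean pictures at her pixel size, varying position, plausible orientation, tip radius from 1 to 3 nm and half-angle from 5 to 30°.

Now comes the decisive part. Redraw each picture with a new Gaussian displacement from the original pose on every line. Start with standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add up to 0.3 nm of white noise. Tune the jitter to cover her roughest frames, and lean high, because too little hurts far more.

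Give a vision transformer at least a million min–max-scaled images and a few GPU-days. It learns to classify and denoise by minimizing cross-entropy plus 100 times the mean squared error against the clean picture. Zero her backgrounds, center, crop and classify. Only afterward fit the chosen state's central structure to the denoised frame for orientation.

Should you trust the counts? Real-data validation is limited, and simulations probably flatter the method. Test distorted images from withheld trajectories and merge confused states. Look for preserved shapes, attention on the mobile domain, sensible tilts and independent agreement on populations. High entropy, −Σp ln p, may reveal missing conformations, but confident labels can still be wrong. Neither mid-frame closing nor deformation by the tip is modeled.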